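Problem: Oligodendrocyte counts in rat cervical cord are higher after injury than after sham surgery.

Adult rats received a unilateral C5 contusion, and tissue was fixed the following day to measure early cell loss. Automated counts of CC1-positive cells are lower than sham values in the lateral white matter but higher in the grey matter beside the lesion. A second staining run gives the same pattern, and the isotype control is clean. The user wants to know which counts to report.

Restain with CC1, SOX10 and NeuN, and count a grey matter cell as an oligodendrocyte only if CC1 surrounds a SOX10-positive nucleus. In mice, neurons near a contusion can acquire CC1 labelling within 24 hours, which inflates counts. The evidence is thin and does not establish this in rats, so compare CC1 and NeuN overlap in your injured and sham animals. Clean isotype and sham slides cannot exclude labelling that appears only after injury. Meanwhile, report the white matter counts, and describe the grey matter cells as unidentified and possibly neuronal.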